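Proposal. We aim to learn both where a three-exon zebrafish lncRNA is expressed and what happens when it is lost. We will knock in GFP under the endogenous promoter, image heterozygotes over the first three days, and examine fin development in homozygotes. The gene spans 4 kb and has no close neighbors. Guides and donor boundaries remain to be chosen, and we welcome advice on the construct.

Review. You are asking one edit to erase a gene and to preserve its expression pattern. These demands can pull apart, since the DNA removed to guarantee a null may include elements that regulate transcription or support splicing.

Mouse Hotair is the warning. Replacing nearly all of it with lacZ from exon 1 yields the knockout phenotype but no faithful staining, despite an intact promoter, while starting in exon 2 yields both. Lost elements are only a proposed explanation, and one mouse locus cannot predict your fish. Still, a full replacement could leave expressing tissues dark, and you would wrongly exclude them.

I recommend two alleles. For imaging, retain exon 1 and the first intron, and replace from exon 2, giving GFP its own start codon and Kozak consensus. Because the leftover RNA might still function, make a fuller deletion as the surer null, and compare the fins of both mutants. Accept either allele as a reporter only after its fluorescence matches in situ hybridization in wild types of the same stage, however convincing its phenotype.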